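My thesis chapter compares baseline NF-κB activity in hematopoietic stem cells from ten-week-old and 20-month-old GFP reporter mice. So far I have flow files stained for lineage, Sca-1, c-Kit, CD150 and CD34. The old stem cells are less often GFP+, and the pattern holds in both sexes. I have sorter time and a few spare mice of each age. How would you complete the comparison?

Let endogenous markers determine your answer. GFP frequency can drop despite rising activity, possibly because low-level signaling is invisible and highly active old stem cells become progenitors.

1. Before anything else, assay fresh cells for phospho-p65 (Ser536) in pooled lineage-negative Sca-1+ c-Kit+ (LSK) cells, and for Il6 transcript, IL-6R and TLR4 in stem cells.
2. Reopen your files and compare CD150+ CD34− LSK with CD34+ LSK cells within each mouse. Look for a stem cell GFP deficit unique to old animals.
3. Check reporter responsiveness in paired eight-hour LSK cultures, one untreated and one given LPS (200 ng/ml) with Pam3CSK4 (1 µg/ml).
4. At each age, grow 500 positive and 500 negative stem cells separately in methylcellulose. Replate 5,000 cells twelve days later. The deficit is one minus the positive-to-negative ratio of secondary colonies.

Write that signaling declines only if step 1 agrees. If those markers rise, a responsive reporter and a bigger deficit with age suggest that activated cells are being lost. Present this as tentative, since support comes from one line and proof requires fate tracing.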